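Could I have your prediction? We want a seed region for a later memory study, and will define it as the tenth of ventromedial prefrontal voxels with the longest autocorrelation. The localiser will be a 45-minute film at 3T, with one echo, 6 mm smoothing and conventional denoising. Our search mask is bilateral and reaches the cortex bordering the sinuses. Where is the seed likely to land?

You are letting a maximum choose among candidates that differ in more than the quality you want. A search like that drifts toward anything that inflates its score. When software hunts for a small infrared image within a stained slide, it can settle on a mixture of glass and tissue, because its measure of agreement rewards that structure even when the match is wrong.

Your search has a comparable attraction at the edge of the dropout zone. In data processed like yours, voxels with poor signal can stay autocorrelated longest, probably because breathing and motion cause slow fluctuations there. The seed may well hug the sinuses, leaving your memory study built on its least trustworthy voxels.

Other groups' findings are mixed, so find out before fixing the seed. Map temporal signal-to-noise ratio, dividing the mean before denoising by the standard deviation over time, and plot decay time against it. Regress it out and rank the residuals. Repeat on independently acquired data, preferably from a different scanner, and accept a cluster as your candidate seed only if it ranks high in both adjusted maps.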